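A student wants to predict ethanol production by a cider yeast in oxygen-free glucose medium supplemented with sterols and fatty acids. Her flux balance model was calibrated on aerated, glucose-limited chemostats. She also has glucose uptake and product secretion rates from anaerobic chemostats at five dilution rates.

**1. Why is switching the model to anaerobic medium insufficient?**

Fitted ATP maintenance is a residual, so it absorbs any overestimate of respiratory efficiency. In E. coli, it totals about 70 mmol/gDW/h in fast aerobic growth, but about 20 anaerobically, where it barely changes with growth rate. Carrying over such an excess predicts too little biomass and too much fermentation product.

**2. What should she do?**

She should close oxygen uptake, fix measured growth and succinate secretion, and find the maintenance flux J that makes minimum glucose uptake match each chemostat. She then fits J = NGAM + GAM × μ, where μ is growth rate, leaving both parameters free. The intercept becomes the maintenance reaction's lower bound. The slope replaces the biomass reaction's maintenance term, with ATP, water, ADP, phosphate and protons changed together and building-block ATP retained.

**3. Could she simply borrow the value of 20?**

No, yeast needs its own fit. Even for E. coli, laboratories report mixed results. She should test her fit against ethanol and glycerol rates withheld from fitting.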